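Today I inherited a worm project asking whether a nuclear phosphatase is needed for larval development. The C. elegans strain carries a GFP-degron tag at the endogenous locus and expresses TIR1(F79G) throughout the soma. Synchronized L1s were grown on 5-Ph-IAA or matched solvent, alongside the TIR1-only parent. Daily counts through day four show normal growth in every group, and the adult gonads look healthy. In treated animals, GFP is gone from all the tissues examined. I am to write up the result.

The routine reading is that normal growth plus lost GFP makes a negative, and its weakness is that it rests on one ligand. With wild-type TIR1, a strain can arrest on IAA yet reach adulthood on K-NAA, with no warning from imaging. In that system I would want each auxin tested separately at 4 mM, with matched controls.

This strain, however, carries TIR1(F79G), and it received 5-Ph-IAA, the ligand that receptor is designed to use. The experiment never involved choosing between IAA and K-NAA, so I have no reason to pour those plates. I can read the data in the ordinary way.

The solvent group gives me a baseline, and the healthy parent shows that the treatment is tolerated. Depletion was checked across tissues, and scoring ran long enough to reveal a delay. I will write that no larval requirement was detected under these depletion conditions. As with any degron, an invisible remnant of protein might be enough, so a claim that the phosphatase is entirely dispensable would need a null allele.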